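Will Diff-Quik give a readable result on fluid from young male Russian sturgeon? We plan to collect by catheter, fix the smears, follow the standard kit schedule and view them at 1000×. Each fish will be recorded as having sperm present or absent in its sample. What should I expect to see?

**Best answer:** A stain designed for other animals can reshape the cells it reveals, which misleads you if your answer depends on their dimensions. Russian sturgeon sperm are a case in point. Diff-Quik swells their heads despite fixation, for no established reason, and shows tails poorly, so people measuring both use Spermac.

You're recording only presence, though. A swollen sperm head still counts as sperm, and swelling can't put heads into a sample that contains none.

Expect positive smears to show stained, somewhat plump heads with little or no visible tail. Go ahead with 15 seconds in fixative, 10 in solution I and 5 in solution II, scan as usual, and enter your yes or no.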